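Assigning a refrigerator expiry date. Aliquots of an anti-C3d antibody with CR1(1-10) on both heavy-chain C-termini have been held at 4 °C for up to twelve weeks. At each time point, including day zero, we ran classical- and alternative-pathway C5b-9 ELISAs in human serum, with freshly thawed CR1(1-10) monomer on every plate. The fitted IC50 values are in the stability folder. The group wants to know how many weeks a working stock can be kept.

The expiry date depends on what counts as full potency. Requiring twice the monomer's potency in both assays could keep damaged stock in use.

1. Calculate R = IC50(monomer) / IC50(fusion) for each pathway and time point. Use moles of intact protein and matching serum dilutions so that the ratios are comparable.
2. Check day zero against separate expectations. Alternative-pathway R should be about 6-12, probably because tethered units bind neighboring C3b molecules. Classical R should be near 2.
3. Apply provisional limits of 4-15 and 1-3, respectively. These are judgments, so replace them with mean log R plus or minus three standard deviations from independent runs of verified lots.
4. Treat an alternative-pathway R of 1-3 as a failure even when the classical result passes. Check for clipping, which can destroy bivalency while leaving active fragments. If both ratios are low, check concentration and general inactivation.
5. Set expiry no later than the last time point before either pathway has a confirmed failure, because the stock must retain both activities.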